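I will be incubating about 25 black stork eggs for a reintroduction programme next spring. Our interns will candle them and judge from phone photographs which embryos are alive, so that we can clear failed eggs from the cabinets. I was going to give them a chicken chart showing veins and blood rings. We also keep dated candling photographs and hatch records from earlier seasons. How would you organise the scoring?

Start by arranging the photographs of stork eggs that later hatched in order of incubation age. Those embryos were certainly alive, so they show when a missing sign is harmless. For each age, note whether vessels are visible and whether the air-cell boundary at the blunt end is sharp. Wherever successful eggs often lack a feature, its absence must not count as a sign of death.

Your chicken chart leaves that boundary out. In phone photographs of crested ibis eggs scored by novices, a sharp edge is a strong sign of life. It develops over Days 7–12, and blurring after that favors death or infertility. For storks, treat it as a candidate cue of unknown accuracy, and take the dates from your own archive.

1. Make a reference sheet for each age from the eggs that hatched, and give it to every intern.

2. Candle daily in darkness with a heat-free lamp. Photograph both ends in under 3 minutes, and stop routine candling as hatching approaches.

3. Have interns record the air-cell edge, the vessels and the shadow at the pointed end separately. In ibis, a uniformly dark shadow with a distinct outline also favors life.

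4. Flag eggs that look unlike the references for their age. Even in ibis, about one novice call in five or six is wrong, so a flag should only prompt another examination.

5. Recandle flagged eggs on the following days, looking for arrested growth, shifting shadows and fluid entering the air cell when you tilt the egg.

Expect the archive to show ages, especially early ones, at which good eggs lack a sharp edge or visible vessels. Cross out that absence as a warning sign on the sheets for those days, and keep each flagged stork egg incubating until repeat candling shows that growth has stopped and the other signs agree.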